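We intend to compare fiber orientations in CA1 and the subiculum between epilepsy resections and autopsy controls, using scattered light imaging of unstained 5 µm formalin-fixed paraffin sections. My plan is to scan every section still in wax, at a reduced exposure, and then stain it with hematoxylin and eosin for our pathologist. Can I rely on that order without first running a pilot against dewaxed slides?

Yes. Human hippocampal sections give gray and white matter orientations in paraffin, and you can stain them afterward. It is xylene dewaxing that, in some such sections at any rate, leaves only white matter measurable without a stain. Your order avoids that loss.

The reduced exposure is also right, because waxed tissue is much brighter. Set it below saturation on your own camera. The stained slides can give usable maps too, but their gray matter recovery may be incomplete. Go ahead, and compare patients with controls using the paraffin scans from both groups.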